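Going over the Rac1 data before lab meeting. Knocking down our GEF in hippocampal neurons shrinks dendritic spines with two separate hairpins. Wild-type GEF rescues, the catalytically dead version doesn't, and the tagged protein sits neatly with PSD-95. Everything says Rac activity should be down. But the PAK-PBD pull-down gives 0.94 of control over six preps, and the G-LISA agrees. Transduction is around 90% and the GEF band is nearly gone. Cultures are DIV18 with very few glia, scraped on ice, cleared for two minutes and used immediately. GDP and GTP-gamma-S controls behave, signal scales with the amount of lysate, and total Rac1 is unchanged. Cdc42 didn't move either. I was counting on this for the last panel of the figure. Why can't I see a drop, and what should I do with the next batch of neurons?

Your GEF probably controls a small pool of Rac1 in spines, and both assays average over the whole neuron. If that pool is a tenth of active Rac1, halving it gives 0.95, about what you see. Your controls are convincing, so I wouldn't run more basal pull-downs.

With the next batch:

1. Measure Rac1 in spines. Sparsely transfect a FRET sensor such as Raichu-Rac1 and image at DIV18, comparing spines, adjacent shaft and soma in control, knockdown and both rescues. Keep expression low, since sensors can alter spines, and check that your existing fluorescent tags don't overlap. Compare size-matched spines in roughly 15 neurons per condition across three cultures.

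2. Include stimulation, because the GEF may act mainly during synaptic activity. Try 200 µM glycine in magnesium-free solution with bicuculline and strychnine for three to five minutes. Lyse sister wells at 0, 2, 5 and 15 minutes for G-LISA. A blunted rise could be your panel.

3. If FRET is impractical, stain for phospho-PAK at PSD-95 puncta, remembering that it also reports Cdc42.

If spine Rac1 stays unchanged even after stimulation, try a Cdc42 sensor, since that bulk result has the same limitation. For lab meeting, present the 0.94 as no detectable change in global Rac1 activity, with local regulation as the next test.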